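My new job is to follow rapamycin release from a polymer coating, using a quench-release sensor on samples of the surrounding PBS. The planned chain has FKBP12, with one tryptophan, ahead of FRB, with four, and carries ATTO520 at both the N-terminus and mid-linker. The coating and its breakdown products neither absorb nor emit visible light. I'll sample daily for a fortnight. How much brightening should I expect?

Optical interference from the coating would be the obvious concern, but nothing it sheds absorbs or emits at my wavelengths.

I'm more struck by the assumption that two labels will give a bigger change. Fold brightening reflects how much suppression disappears on binding. Suppression present both before and afterwards earns nothing, and neither do quenchers that the dye seldom reaches.

For this pair, leading with FKBP12 gives a weaker response, probably because the dye meets fewer tryptophans. The linker dye costs response too, perhaps because the dyes quench one another regardless of rapamycin. I can't give an exact figure, but I expect less than the roughly 1.5-fold available from a good layout. Slow release could disappear into the scatter, and I might call the coating exhausted too early.

I'll ask for one N-terminal ATTO520 with the tryptophan-rich FRB directly behind it, separated by about eight flexible residues. FKBP12 will follow on a fifteen-residue linker without dye. For that version I can plan on about 1.5-fold at saturation, and dilute samples towards its midpoint of around 4 nM.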